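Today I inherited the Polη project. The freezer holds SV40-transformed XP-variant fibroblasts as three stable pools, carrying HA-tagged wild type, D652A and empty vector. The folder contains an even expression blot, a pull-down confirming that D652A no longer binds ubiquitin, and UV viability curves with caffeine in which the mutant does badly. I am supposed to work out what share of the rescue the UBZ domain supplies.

Neither control tells me whether D652A reaches chromatin. UBZ point mutants can accumulate there poorly and rescue much worse than Polη with the domain cut off, so these pools alone could give me an inflated answer.

First, and most importantly, I need residues 1–511 with a C-terminal nuclear localization signal to replace the native one. Both this protein and D652A lack UBZ-mediated binding, so that loss cannot explain any extra defect in D652A.

Second, truncating also removes the PCNA-binding box PIP2, near residue 707. I will mutate only that box in full-length protein, expecting roughly normal rescue.

Third, redundancy could make the UBZ look dispensable. PIP1 lies near 443 and PIP3 near 483, and rescue holds up until all three boxes are mutated. I will change their conserved hydrophobic residues to alanine, making a full-length triple mutant and a PIP1/PIP3-mutant truncation. If the shorter protein rescues less, that supports a UBZ contribution.

Fourth, I will fractionate every pool with and without UV. Mild detergent removes soluble protein, and micrococcal nuclease then releases chromatin protein from the pellet. I will blot whole-cell, soluble, chromatin and insoluble samples. Counting foci would mislead me, as PIP2 mutants lack them but still load and rescue.

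Fifth, I will measure survival in pools with comparable expression and find the dose leaving 37% alive. Using those doses, the fraction of rescue lost is (wild type − construct)/(wild type − vector).

If D652A is depleted from chromatin and does worse than the truncation, my estimate comes from the truncation versus the PIP2 mutant, and I expect a partial contribution. If the two designs agree and load normally, I can be more confident in the attribution.

My write-up must note that the truncation also loses RAD18-binding, REV1-binding and regulatory sites and might escape normal control. These are short-term assays with caffeine and ectopic protein in transformed cells, and why point mutants can fare worse remains unproven.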